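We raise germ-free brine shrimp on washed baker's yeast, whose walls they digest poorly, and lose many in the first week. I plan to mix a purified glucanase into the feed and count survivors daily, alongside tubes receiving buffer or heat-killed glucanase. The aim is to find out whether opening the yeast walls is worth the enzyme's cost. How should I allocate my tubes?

Divide them among four treatments, adding one with albumin matched to the glucanase by mass. Your shrimp can barely reach the protein inside yeast, so any they swallow outside it, dead enzyme included, may improve survival. Assume both protein controls will fall midway between buffer and active enzyme, and allow about fourfold the replication the full gap would need. Judge catalysis against heat-killed enzyme, since comparison with buffer could exaggerate it. Albumin against buffer shows what cheap protein achieves. Check this in a small run first, because evidence across species is thin.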